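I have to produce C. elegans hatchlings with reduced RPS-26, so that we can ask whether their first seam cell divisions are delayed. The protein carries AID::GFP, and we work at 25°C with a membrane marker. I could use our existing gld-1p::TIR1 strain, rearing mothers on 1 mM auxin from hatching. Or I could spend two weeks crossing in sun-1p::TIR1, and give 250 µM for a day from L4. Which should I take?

The first sounds more thorough, but the options differ in where the degrading machinery is expressed as well as in exposure. When the effect has to reach a later generation, a long, heavy treatment through one promoter can do less than a mild one through another. Exposure can't be my basis for choosing.

In this case gld-1p, mainly a distal germline driver, leaves hatchling RPS-26 unchanged under precisely that heavy regimen. I can't say why, as the explanation is still open. I would save two weeks, score divisions in undepleted larvae, and perhaps report that ribosomal protein has no bearing on their timing.

I'll do the cross. The sun-1p driver acts in the germline and early embryo, and with both loci homozygous, 250 µM for 24 hours from L4 gives about 12% less protein at hatching. I'll verify that against untreated controls before adjusting any concentration. The drop is modest, but it slows growth until levels recover during L1, so I'll follow the seam cells from hatching onward.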